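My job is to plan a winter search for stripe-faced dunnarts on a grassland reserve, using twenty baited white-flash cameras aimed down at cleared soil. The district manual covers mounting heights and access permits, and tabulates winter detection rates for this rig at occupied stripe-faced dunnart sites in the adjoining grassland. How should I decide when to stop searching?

Any stopping rule will use a rate measured beforehand, and such numbers mislead when their source differs from the new subject. CT software does this when it applies iodine's body-size correction to calcium and overcorrects. Likewise, cameras that serve well for other small mammals can largely miss Julia Creek dunnarts. Evidence on that is mixed, so the thing to check is whether a rate describes the actual target and method.

The manual's does. Species, rig, habitat and season all match mine, and the sites are occupied. Nothing is being inferred from a relative or from bycatch, so I have no reason to add a trapping comparison.

I'll take its nightly rate, p, and plan ln(0.05)/ln(1 − p) camera-nights across the reserve for a nominal 95% chance of detection. If nothing appears, I'll stop there and report that probability.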